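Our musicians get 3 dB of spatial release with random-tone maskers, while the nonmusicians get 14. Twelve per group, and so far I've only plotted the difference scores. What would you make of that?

My bet is that your musicians already do well with co-located sources, leaving little informational masking for separation to remove. Plot both raw thresholds for every listener, joined by lines, and see which pattern you have.

1. If musicians are better co-located and the groups converge when separated, that supports this reading.
2. If musicians sit near their quiet thresholds or the track's lower limit, a floor is compressing their release. Raise the masker level or extend the track's range. If your masker is a few widely spread tones, you could also pilot confining them to about three octaves around the target, making it harder to pick out.
3. If the groups match co-located and musicians are worse separated, check speaker routing and testing dates before concluding that they use spatial cues less well.

Check whether two or three nonmusicians drive that 14 dB, then test the group by configuration interaction on the thresholds themselves.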